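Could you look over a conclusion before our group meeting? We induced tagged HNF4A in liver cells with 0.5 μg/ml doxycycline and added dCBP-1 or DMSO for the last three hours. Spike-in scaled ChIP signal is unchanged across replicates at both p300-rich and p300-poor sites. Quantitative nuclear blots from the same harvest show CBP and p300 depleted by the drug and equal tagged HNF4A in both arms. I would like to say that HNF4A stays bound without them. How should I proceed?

Go ahead with that reading. A flat ChIP result can deceive when the degrader raises transgene expression, because additional protein can make up for poorer binding and spike-ins do not remove the effect. Your nuclear blots show equal HNF4A in the cells you actually used, so there is no reason to retitrate doxycycline or repeat the experiment. Present the usual normalised comparison with the blots beside it, and state that CBP/p300 is largely dispensable for maintaining HNF4A occupancy during the three-hour treatment.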